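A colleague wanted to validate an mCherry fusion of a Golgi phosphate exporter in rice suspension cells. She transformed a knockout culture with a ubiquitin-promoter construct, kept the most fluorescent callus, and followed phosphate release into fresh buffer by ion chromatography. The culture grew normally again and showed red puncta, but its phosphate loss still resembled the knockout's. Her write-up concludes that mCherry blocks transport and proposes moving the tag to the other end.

The conclusion is premature, and the first thing to change is the promoter. Knockout cells apparently lose phosphate because it remains in the Golgi and is secreted. A heavily expressed, working exporter can repair that defect yet cause an equally large loss, probably because a small fraction reaches the plasma membrane. Recovered growth and red puncta are both compatible with this, and picking the brightest callus made it more likely.

The decisive repeat uses the same fusion under its native promoter in at least two independent knockout lines. She should measure their transcripts relative to wild type and run them together with wild type, the knockout and her present culture. After a cold wash, she should sample the buffer over time, extract the cells, and divide released phosphate by the sum of released and remaining phosphate. If normal expression gives normal release, the tag is fine.

Four further checks would explain the bright culture. She can read nitrate or sulfate from the same chromatograms, since unchanged release argues against damaged membranes. She should image native and bright lines at identical settings with an outline stain, searching specifically for a dim rim. She should compare 100 micromolar brefeldin A with solvent alone, expecting loss through secretion to fall. Loss through protein already at the surface ought to be less sensitive, although that is untested and the drug disturbs other trafficking. Finally, she should put the strong construct and an empty vector into wild-type cells. Increased release there is a gain of function, because there was no defect to complement.

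Phosphate-specific loss together with a rim would suggest an active, partly misplaced protein. It would not directly demonstrate transport at the surface, and some Golgi transporters show no such effect. Moving the tag can wait for the native-promoter result.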